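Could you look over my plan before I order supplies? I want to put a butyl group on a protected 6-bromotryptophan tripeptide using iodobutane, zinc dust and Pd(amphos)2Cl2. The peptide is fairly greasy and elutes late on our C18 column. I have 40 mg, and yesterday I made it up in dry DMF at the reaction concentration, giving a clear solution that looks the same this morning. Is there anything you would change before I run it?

Keep the DMF. These couplings tend to stall and lose bromine when a hydrophobic peptide dissolves poorly, and that is when a DMF-rich mixture with DMSO helps. Yours stays dissolved at reaction concentration, so you have no reason to switch.

Degas the solution with argon. Put activated, dry zinc (4.4 equivalents) and catalyst (10 mol%) under argon, then add DMF, iodobutane (four equivalents) and the peptide. Seal the vial and stir vigorously at 40 °C for 24–48 hours. Measure product, bromide and debrominated peptide separately by LC-MS, then purify by HPLC.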